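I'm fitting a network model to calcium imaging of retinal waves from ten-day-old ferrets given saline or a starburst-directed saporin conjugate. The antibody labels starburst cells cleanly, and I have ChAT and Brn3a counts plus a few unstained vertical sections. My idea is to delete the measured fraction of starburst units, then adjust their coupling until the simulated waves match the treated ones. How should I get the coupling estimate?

First check that only starburst units need deleting, or your estimate could absorb other damage. Despite clean antibody staining, a conjugate can kill horizontal cells as extensively as starburst cells while leaving most ganglion cells alive. How often this happens is unknown.

Stain your spare sections for calretinin and count horizontal cells separately at the inner nuclear layer's outer margin, matching age and eccentricity. Compare 1 − (treated density / control density) across classes, with animals as replicates, and confirm any deficit with calbindin. If it is substantial, model a mixed lesion and report starburst coupling as unresolved.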